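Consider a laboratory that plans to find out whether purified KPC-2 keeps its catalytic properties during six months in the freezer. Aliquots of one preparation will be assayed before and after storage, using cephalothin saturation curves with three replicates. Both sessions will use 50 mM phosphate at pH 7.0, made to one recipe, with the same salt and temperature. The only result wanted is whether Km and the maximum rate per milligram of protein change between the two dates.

The choice of buffer becomes a problem when KPC-2 constants are read as properties of the enzyme alone, or are compared between different assay mixtures. Phosphate inhibits this enzyme competitively at pH 7, and at 50 mM it gives a cephalothin Km at least three times that in dilute HEPES with salt. A general characterization would therefore begin in HEPES.

A storage test asks a narrower question. The same preparation is compared with itself, in the same buffer at the same concentration and salt. Phosphate is equally present on both dates, so it cannot by itself create a difference between them. The comparison is valid whatever the mechanism of the inhibition.

The analysis follows the ordinary course. Fit each replicate to v = Vmax[S]/(Km + [S]), and divide Vmax by the mass of protein. Then calculate the ratio of stored to fresh values for each parameter, with its confidence interval. Describe the constants as apparent and give the buffer recipe. The laboratory should keep its phosphate assay for both sessions.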